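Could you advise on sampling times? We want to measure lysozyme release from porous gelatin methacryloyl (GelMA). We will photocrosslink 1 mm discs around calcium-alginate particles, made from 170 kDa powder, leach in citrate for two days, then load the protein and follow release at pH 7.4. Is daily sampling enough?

Before choosing times, consider that your template has to exit through the material surrounding it. Fine meshes pass small things and retain big ones. Similarly, a porous insert can block lipid transfer between cells, possibly by stopping large carriers.

Citrate can remove the calcium while long alginate chains remain, probably held by the GelMA. Being negatively charged, they could bind lysozyme, and you would credit GelMA with the slow release.

Stir the alginate at 20 mg/mL and 80 °C for three days, then dialyse at a 3.5 kDa cutoff. The shortened chains, around 16 kDa, can leave within 48 hours. Other groups' results vary, so confirm with fluorescein-labelled alginate that your disc centres clear, and set sampling times from a pilot on cleared discs.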